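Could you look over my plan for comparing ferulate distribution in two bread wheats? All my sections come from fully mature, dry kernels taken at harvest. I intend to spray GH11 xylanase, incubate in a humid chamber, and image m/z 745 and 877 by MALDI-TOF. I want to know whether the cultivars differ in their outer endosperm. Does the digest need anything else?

Xylanase alone will do. Those two masses become misleading in young grain, where heavy acetylation produces strong peaks at 743 and 875 whose M+2 isotopes cover the feruloylated ions. That situation calls for adding acetylxylan esterase. Your kernels are all mature, so you can detect the feruloylated oligomers without it.

Digest both cultivars identically and map 745 and 877 as planned. In each outer endosperm region, divide the feruloylated signal by the nonferuloylated signal. Report this as a relative comparison, since the two classes ionize differently.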